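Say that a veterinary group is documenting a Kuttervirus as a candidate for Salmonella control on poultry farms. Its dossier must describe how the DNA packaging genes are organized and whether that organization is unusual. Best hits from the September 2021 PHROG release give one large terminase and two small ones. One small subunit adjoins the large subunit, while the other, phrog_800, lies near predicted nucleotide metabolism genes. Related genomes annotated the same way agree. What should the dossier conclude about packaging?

The answer follows from how each name is produced.

1. A search assigns a protein to a family, and the family supplies a name. The annotation is therefore only as sound as both links.
2. The score tests the first link alone. Relatives inherit the same name, so their agreement leaves the second link untested too.
3. Two small terminases, where one is normal, could thus reflect either unusual biology or a misnamed family. The copy away from the large subunit is the first suspect.
4. Separating these explanations requires evidence independent of that name. Known structures and neighboring genes provide it, so search the suspect's HHblits profile against pdb70 and inspect the first hit with probability above 80% and E-value below 1e-3.
5. If the match covers most of the protein and agrees with the neighbors on another function, assign that function as putative.

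For phrog_800, the structural matches are deoxynucleoside kinases, consistent with its neighbors. Once coverage is confirmed in this isolate, enter "putative deoxynucleoside kinase", preserving the former label, release and evidence. Then describe the terminase genes as one ordinary adjacent pair.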